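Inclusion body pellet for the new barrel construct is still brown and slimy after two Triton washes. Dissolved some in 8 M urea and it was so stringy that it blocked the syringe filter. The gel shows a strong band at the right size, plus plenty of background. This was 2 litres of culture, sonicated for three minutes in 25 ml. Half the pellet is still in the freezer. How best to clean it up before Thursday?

The stringiness is almost certainly genomic DNA, and the brown colour and background suggest incomplete lysis. Three minutes in 25 ml is light treatment for 2 litres of cells, so I'd lyse the frozen half again with a nuclease and rewash it, which takes about half a day.

Homogenize it in 40 to 50 ml of 50 mM Tris pH 8, 100 mM NaCl, 5 mM MgCl2 and 1 mM CaCl2. Add 0.2 mg/ml lysozyme and either 20 µg/ml DNase I or 25 U/ml Benzonase, and stir for 30 to 60 minutes at room temperature. Leave out EDTA, which inhibits both nucleases. Sonicate on ice in pulses for five minutes of actual on time, or use two passes through a cell disruptor. Once it drips from a pipette without threads, spin at 10,000 g for 15 minutes.

Wash twice in Tris buffer with 1% Triton and 5 mM EDTA, once with 1 M NaCl, and once with plain buffer. Resuspend completely each time, ideally with a Dounce, and scrape away any loose brown layer above the firm pellet. Aim for a chalky, off-white pellet, though a little tan is fine. If it stays greasy, membranes are the likely cause, so try a wash with 1% deoxycholate. Run the washes on a gel before discarding them.

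Dissolve a small portion in fresh buffered 8 M urea for an hour at room temperature, then spin at 20,000 g or more for 30 minutes before filtering. An A260/A280 near 0.6 to 0.7 is good, while a value above 1 means substantial nucleic acid remains. If that or the background persists, use ion exchange in urea, or a nickel column if it is His-tagged. Modest background often doesn't prevent barrels from refolding.

You can also rescue the portion already in urea by sonicating it until runny and spinning it hard. Keep it from warming, which promotes carbamylation.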